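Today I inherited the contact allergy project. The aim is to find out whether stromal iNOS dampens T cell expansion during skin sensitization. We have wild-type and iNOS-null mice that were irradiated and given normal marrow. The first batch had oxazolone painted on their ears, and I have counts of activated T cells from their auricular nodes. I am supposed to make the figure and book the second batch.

Plotting activated cells by host assumes that both hosts gathered precursors equally well. I cannot assume that. Irradiated iNOS-null hosts may fail to trap lymphocytes in inflamed nodes, even though intact nulls manage it. Lost recruitment could outweigh extra division and flip my conclusion. The evidence is scant and comes from viral infection, so I need to test it in skin.

The second batch therefore needs oxazolone and vehicle-only mice for each chimera and each unirradiated genotype. I will take the same nodes before effectors leave and count total cells and naive bystanders. For both counts, I will divide each group's oxazolone geometric mean by its own vehicle geometric mean. The group-by-treatment interaction on log counts, with its confidence interval, will compare those ratios.

If swelling matches, I can examine activated cells and ask whether the chimeras agree with intact mice. If null hosts remain near one while the others enlarge, I will label the stromal effect unresolved and propose conditional deletion without irradiation. The figure has to wait.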